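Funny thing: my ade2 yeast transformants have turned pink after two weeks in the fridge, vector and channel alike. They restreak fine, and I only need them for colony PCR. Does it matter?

No, it doesn't matter, so go ahead with the PCR. Cells with an ade2 mutation accumulate a red pigment when adenine runs low, and the colour keeps deepening in the fridge. Seeing it in both vector and channel transformants is just what you'd expect, and it won't interfere with amplification.

Use your fresh restreaks if you can, because young colonies lyse more reliably. Suspend a pinhead of cells in 20 µL of 20 mM NaOH, heat at 95°C for ten minutes, spin briefly and use 1 µL of supernatant in a 25 µL reaction. Products under about 1 kb work best. Include a vector colony as the negative control and a little diluted plasmid as the positive. If only the plasmid amplifies, dilute the lysate tenfold, since too much cell material is the usual culprit.

When choosing colonies, take typical pink ones. An occasional white one among them may be a petite or have picked up another mutation in the adenine pathway.

Should you later want to image these strains, grow them with extra adenine, around 100 mg/L, because the pigment fluoresces in the vacuole. It's also worth freezing confirmed clones in 15% glycerol at −80°C, as plates only keep well for about a month.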